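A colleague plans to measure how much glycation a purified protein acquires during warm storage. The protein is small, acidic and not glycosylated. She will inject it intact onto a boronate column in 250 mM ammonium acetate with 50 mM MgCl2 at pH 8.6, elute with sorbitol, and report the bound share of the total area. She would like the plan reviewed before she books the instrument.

The loading buffer could inflate her result. In at least one such protein, either 250 mM ammonium acetate or added magnesium enlarges the bound peak of unstressed material that has hardly any glycation. Plain 100 mM buffer cuts that binding to a few percent while letting only a little glycated protein through. Her plan also lacks an unstressed control, which would reveal whether her protein behaves likewise. She should add one, start with magnesium-free 100 mM ammonium acetate at pH 8.6, and elute with 400 mM sorbitol in the same buffer.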